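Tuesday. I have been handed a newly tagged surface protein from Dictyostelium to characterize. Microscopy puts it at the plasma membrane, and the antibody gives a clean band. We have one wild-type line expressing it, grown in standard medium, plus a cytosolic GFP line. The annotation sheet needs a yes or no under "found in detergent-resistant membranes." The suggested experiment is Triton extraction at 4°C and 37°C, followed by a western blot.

I will extract matched samples at 4°C and 37°C, with the buffer brought to temperature before it touches the cells. That contrast answers the question.

Could those two conditions hide anything I need? They can when the job is to compare strength of association between strains or treatments. Weakly and strongly held proteins may both pellet in the cold and both dissolve in the warm, and separating them takes a temperature in between. But I have one line, one growth condition and a yes-or-no box to fill. The standard pair is suited to exactly that.

So I will give washed cells 10 minutes in 1% Triton X-100, separate pellet from supernatant, and blot equal proportions of each. If the protein pellets cold and dissolves warm, I will enter yes. If it dissolves at both, I will enter no. Insolubility at both would make me suspect aggregation or cytoskeletal binding. GFP must stay soluble, or I will check lysis and carryover. My entry will describe detergent resistance, which is only a proxy for rafts in living cells.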